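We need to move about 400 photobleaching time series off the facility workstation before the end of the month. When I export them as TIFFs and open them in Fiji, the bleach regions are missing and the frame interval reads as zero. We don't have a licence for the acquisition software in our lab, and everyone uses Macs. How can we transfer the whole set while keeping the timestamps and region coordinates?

Copy the original files in the microscope's native format (such as CZI, LIF, ND2 or OIR) and open them with Bio-Formats, which comes with Fiji, runs on Macs and needs no acquisition licence. The TIFF export is most likely what drops the metadata. Take whole folders without renaming anything, since some formats rely on companion files, and use a server or an exFAT drive, which both Windows and macOS can write to.

Test one file from each acquisition protocol first. In the Bio-Formats Importer, tick "Display metadata", "Display OME-XML metadata" and "Display ROIs". The regions should appear in the ROI Manager, and the timestamps as DeltaT values for each plane. Compare both with the workstation display. Use those individual timestamps for fitting, because the single frame interval can still read zero and won't capture the pause for bleaching.

Once that works, run a Fiji macro with the Bio-Formats Macro Extensions to loop over every file and series, saving a CSV of times (using Ext.getPlaneTimingDeltaT) and an ROI zip for each. Record the pixel size and first postbleach frame too, and have it flag any missing values.

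Region support varies by format. If they don't appear, search the original metadata for their coordinates, or try the vendor's free viewer, which usually needs Windows. Failing that, export the regions and the FRAP intensity tables, including their time columns, from the acquisition software while you still have access. As a last resort, you can locate the bleach spot by subtracting the first postbleach frame from the prebleach average. Timing cannot be recovered from the pixels, so secure that first.

Start the copying now, keep two copies, and compare file counts and checksums before anything is deleted. If any series survive only as TIFFs, take any accompanying XML or text files and screenshot the acquisition settings, including the interval and bleach duration.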